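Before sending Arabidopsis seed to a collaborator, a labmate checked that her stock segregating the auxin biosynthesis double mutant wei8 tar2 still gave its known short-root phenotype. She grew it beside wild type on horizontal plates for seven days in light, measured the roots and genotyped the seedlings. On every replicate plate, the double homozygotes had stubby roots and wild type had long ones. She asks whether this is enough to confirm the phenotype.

Her check is sufficient. Growth conditions become a concern when a mild auxin mutant looks normal and someone takes that as evidence that nothing is wrong. The wei8 single mutant, for example, can pass for wild type on flat plates in the light. Holding plates vertically through three dark days and four days of constant light can bring out the gravitropic failure and meristem breakdown better known from the double mutant.

Here, however, the genotyped double mutants already have stubby roots on every plate. The defect she set out to confirm is in plain view, so regrowing the seedlings to amplify it would not change her answer.

She should summarize root length by genotype within each plate, treat the plates as replicates, and report the difference from wild type with its confidence interval. A photograph and the usual description of medium, temperature, orientation and lighting will let the collaborator repeat the check. She can then send the seed as planned.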